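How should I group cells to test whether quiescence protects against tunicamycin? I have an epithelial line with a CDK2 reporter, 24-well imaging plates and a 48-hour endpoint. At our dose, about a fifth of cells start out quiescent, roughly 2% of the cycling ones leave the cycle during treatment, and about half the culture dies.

**Best answer:** Any two-group comparison invites the question of whether one group is really several, since averaging unlike members mutes their differences. A fracture calculator that records only "previous break: yes" understates the risk for people with multiple old breaks in just this way.

In quiescence experiments, the trouble arises when stress moves many cycling cells into a resting state, and their better survival props up the cycling average. That takes a substantial number of converters, and you have 2%. Even if they were fully protected, a 50-point gap would shrink only to 49.

Two groups are therefore enough. Image for 16–24 hours beforehand, and label each cell quiescent or cycling by its CDK2 activity at dosing. Keep those labels, follow each lineage until its last member dies or 48 hours pass, and compare the two Kaplan–Meier curves.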